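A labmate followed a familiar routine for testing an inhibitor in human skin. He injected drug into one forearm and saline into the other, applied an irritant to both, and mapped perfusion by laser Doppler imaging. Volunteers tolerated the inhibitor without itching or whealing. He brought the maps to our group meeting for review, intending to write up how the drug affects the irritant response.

Measure what the injections do alone before interpreting those maps. Scan equal volumes of drug and saline on opposite arms, without irritant, at baseline and matching times. Subtract each person's unchallenged drug-minus-saline area from their challenged difference, allowing that areas may not add exactly.

Comfortable, flat skin can still flare. About 3 cm² is typical after 100 µl of saline, and 1 mg furosemide, for instance, adds 3–4 cm², which his comparison would misattribute to the irritant response. Evidence across laboratories is inconsistent, so he should establish his own inhibitor's figure.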